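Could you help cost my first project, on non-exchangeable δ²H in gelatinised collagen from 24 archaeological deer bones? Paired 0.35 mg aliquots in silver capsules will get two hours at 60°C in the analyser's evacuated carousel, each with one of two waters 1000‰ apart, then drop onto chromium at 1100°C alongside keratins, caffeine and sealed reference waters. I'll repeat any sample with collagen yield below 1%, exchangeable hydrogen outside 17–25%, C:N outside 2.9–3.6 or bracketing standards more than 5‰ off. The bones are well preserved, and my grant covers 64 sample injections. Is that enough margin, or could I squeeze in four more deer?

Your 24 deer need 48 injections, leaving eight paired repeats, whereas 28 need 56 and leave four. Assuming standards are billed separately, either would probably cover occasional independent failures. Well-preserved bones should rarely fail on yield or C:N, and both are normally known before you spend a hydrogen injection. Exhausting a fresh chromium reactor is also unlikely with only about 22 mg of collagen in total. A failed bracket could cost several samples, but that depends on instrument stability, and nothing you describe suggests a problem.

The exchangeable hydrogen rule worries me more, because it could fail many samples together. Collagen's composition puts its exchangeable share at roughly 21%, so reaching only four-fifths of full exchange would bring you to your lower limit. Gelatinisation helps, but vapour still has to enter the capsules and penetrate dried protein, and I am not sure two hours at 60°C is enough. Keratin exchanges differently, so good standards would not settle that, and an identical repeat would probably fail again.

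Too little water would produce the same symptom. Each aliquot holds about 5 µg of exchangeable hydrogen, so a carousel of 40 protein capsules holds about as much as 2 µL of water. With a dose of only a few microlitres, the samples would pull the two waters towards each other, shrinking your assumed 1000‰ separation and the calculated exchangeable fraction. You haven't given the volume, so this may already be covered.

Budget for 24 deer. Before treating a low fraction as a fault, though, ask whether your window came from the method you will use. The correction needs the share that actually exchanged, which need not be all that could.

The usual value cannot be calculated and has had to be measured experimentally. Two hours at 60°C in an online carousel tends to give about 6%, roughly 5–10%, in sound collagen. The familiar 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate it. The lower figure rests mainly on one laboratory, and results elsewhere are mixed, so check it locally. If it holds, your rule would repeat nearly everything, taking 96 injections.

Drop that window as a repeat criterion. Confirm the water dose with the operator, then run four deer first, using eight injections you already need. If the standards pass and the pairs consistently differ by around 60‰, accept them. Set your window from what you measure, and add the extra deer only if eight injections remain.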